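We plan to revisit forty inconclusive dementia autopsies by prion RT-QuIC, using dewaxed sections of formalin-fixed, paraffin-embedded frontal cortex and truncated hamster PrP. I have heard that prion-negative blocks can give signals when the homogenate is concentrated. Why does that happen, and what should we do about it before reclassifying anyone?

Nobody has established why. In at least one assay like yours, true cases amplify at 10⁻² to 10⁻³ tissue, but some negatives give overlapping signals, usually in one well. The substrate might aggregate at random, or traces of prion might transfer during processing or cutting.

Repeating a homogenate won't rule out transfer, because a contaminated tube can react again. Deal with that at the microtome first. Trim the face off each block with a new blade, then collect sections with a second new blade. Recut doubtful samples the same way. Otherwise you could dilute away weak cases to suppress contamination that was avoidable.

Next, titrate known positives and dozens of negatives, matched for formic acid treatment, from 10⁻² to 10⁻⁸. Look for the cleanest separation, trying 10⁻⁴ first, although it loses some weak cases. Confirm the dilution and threshold on independent controls.

Classify your forty autopsies at that one dilution, and send any that react only at an unvalidated 10⁻² or 10⁻³ for testing by another method.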